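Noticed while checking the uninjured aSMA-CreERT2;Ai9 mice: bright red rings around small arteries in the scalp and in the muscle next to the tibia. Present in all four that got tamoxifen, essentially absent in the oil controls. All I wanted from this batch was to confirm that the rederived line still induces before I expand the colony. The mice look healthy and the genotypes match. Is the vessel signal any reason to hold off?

No, go ahead and expand. Arterial smooth muscle expresses aSMA strongly, so red rings are exactly what this line should give after tamoxifen. Seeing them in all four treated mice, with essentially none in the oil controls, shows that the rederived line induces with little leak. An occasional red cell without tamoxifen is normal with a reporter as sensitive as Ai9.

As you set up the colony, three small things will help:

1. Breed from mice that haven't had tamoxifen, since it can impair fertility. Your oil controls' untreated relatives are fine, and passing Cre through one parent keeps its dosage consistent.
2. Save these images with the tamoxifen dose, chase time and exposure settings. The arteries make a handy internal positive control in later sections.
3. When you start injury experiments, include uninjured tamoxifen controls and injured oil controls. Labeled vessel walls will also appear in repair tissue, and CD31 staining helps distinguish those cells from labeled cells away from vessels.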